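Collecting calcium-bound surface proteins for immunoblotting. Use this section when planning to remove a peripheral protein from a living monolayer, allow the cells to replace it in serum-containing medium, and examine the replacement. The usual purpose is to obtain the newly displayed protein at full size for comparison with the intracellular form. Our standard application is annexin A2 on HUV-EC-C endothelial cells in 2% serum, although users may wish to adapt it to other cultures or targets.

1. Strip the cells for 20 minutes at 4°C with 10 mM EGTA in Hank's solution lacking calcium and magnesium. This removes the existing calcium-bound pool, including protein that is already cut.

2. Culture for 24 hours in 2% serum with both 30 µM chymostatin and 0.66 µM α2-antiplasmin. This is the step that matters most. Two protease activities shorten surface annexin A2 from 36 kDa to about 33 kDa, and their products nearly coincide on a gel. Either inhibitor alone leaves cleaved protein, while the pair keeps almost all of it at 36 kDa.

3. Save the medium separately, because protection does not reach it. The pair increases release from stripped cells and strengthens one fragment near 33 kDa in that fraction.

4. Rinse, then elute as in step 1 to collect the new surface pool. Lyse the cells immediately afterward to provide a size reference.

5. Blot eluate beside lysate with a C-terminal antibody, which detects both long and short forms. Report a matching band as 36 kDa protein, since loss of a few N-terminal residues might not shift it.

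6. If you omit stripping or change the cells, target, serum type or serum level, first blot an untreated surface sample beside lysate. The recipe may not transfer, and you may not need it.

7. If that blot shows a shorter band, run four 24-hour cultures with no inhibitor, chymostatin, α2-antiplasmin and both. Blot surface and medium. Inspect position and sharpness as well as darkness, because one fragment can replace another of similar size.

8. Choose the simplest treatment that clears your fraction, rejecting any that leaves fragments or changes release enough to distort your measurement. For the standard application, use both inhibitors.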